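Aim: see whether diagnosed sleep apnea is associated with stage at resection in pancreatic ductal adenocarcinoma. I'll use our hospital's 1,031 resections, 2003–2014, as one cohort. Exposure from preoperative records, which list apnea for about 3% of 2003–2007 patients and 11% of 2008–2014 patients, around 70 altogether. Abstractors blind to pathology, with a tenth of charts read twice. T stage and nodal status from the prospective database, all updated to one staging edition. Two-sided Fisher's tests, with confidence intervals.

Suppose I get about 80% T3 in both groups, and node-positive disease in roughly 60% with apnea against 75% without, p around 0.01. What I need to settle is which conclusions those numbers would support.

I imagine a tumor cell that has reached a node. It may experience nightly oxygen dips, or few if its host uses CPAP, and the chart label doesn't tell me which. Once resected and fixed, it stays put, but its chance of being found depends on the surgery and pathology of that year.

That makes me wonder about era, since apnea diagnoses cluster late. From the stated rates, roughly 77% of apnea patients and 45% of controls belong to the later period. With that 32-point imbalance, node positivity would have to fall by about 47 points between periods to produce the whole 15-point gap. A ten-point fall would explain only three. Moreover, node retrieval generally became more thorough over those years, making my cell easier to find in the apnea group. Era is an implausible explanation, and stratifying by period should change little.

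My cell's host also had to reach surgery. Closer medical attention, obesity or tumor location could relate to both diagnosed apnea and nodal findings. These numbers cannot size those influences, which limit a causal reading.

I would conclude that, among these resected patients, diagnosed apnea is associated with less node-positive disease, by about 15 points with a rough 95% interval of 3 to 27. There is no detectable difference in T3 frequency, although about ten points either way remains possible. I would report that association without claiming that apnea or intermittent hypoxia restrains spread.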